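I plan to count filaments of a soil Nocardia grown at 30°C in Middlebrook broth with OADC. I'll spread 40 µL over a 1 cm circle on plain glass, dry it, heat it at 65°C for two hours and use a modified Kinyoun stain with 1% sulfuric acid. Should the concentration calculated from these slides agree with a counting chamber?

I would suspect any comparison in which only one sample gets rinsed. A coating that seems secure when dry may lift once liquid reaches it, leaving you to measure a different surface from the one you prepared. Materials scientists meet this when they deposit liquid salts on thin carbon films: larger doses can push the carbon aside, so that droplets supposedly on carbon are sitting on the support.

Your chamber keeps every filament, whereas your smear must survive dye, acid and water. The slide estimate will therefore probably be low, making growth look poorer than it is.

With mycobacterial broth smears, heat and albumin alone give poor retention, and UV-C after heating turns the albumin into a good adhesive. Your OADC already supplies enough, about 0.5%. Whether this carries over to Nocardia needs testing. Heat-fix three pairs of slides and put them face up in a crosslinker for 10 minutes at about 3.5 mW/cm², one of each pair uncovered and the other under dark paper. Stain, code and count them. If the treatment helps, exposed slides should come closer to the chamber. Adopt it provided that the filaments still stain well, since UV can weaken acid-fastness.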